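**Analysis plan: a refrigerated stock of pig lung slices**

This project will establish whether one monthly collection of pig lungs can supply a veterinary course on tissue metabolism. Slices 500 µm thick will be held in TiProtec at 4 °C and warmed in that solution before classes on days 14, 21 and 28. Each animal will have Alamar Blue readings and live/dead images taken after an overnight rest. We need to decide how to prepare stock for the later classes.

The primary comparison will be TiProtec with and without its iron chelators (100 µM deferoxamine and 20 µM LK 614). In human lung slices rewarmed this way, the chelators have little metabolic effect at two weeks, but can leave only half the chelator-free activity at three weeks and a fifth at four. Omission is therefore our provisional choice for the later classes. Support for it is thin and may not extend to pigs.

Punches from each slice will be randomized across formulations and dates. After three hours at 37 °C in their storage solution, triplicates will undergo a two-hour Alamar Blue assay. For each animal, we will calculate retention as 100 × (stored signal − blank) / (baseline signal − blank), then take the difference between formulations separately for each date.

That paired difference will determine the recipe for that date. Day 14 will not stand in for later dates, since the gap can open afterward. Staining will be descriptive only, because membrane integrity can look alike despite very different metabolic recovery.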